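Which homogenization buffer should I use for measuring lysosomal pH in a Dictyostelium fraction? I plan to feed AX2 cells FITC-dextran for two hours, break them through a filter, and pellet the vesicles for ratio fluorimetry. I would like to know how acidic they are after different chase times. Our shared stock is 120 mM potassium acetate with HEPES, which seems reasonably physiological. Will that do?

Your fluorescence ratio comes from dye inside vesicles that have been through homogenization, so it reflects whatever acidity survives. AX2 vesicles clump and lose acidity when isolated above about 25 mM monovalent ions, and your stock is far beyond that. Results do differ among labs, so test it.

Use rapid differential centrifugation at 4 °C in 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. This gives mildly acidic vesicles in practice, although it wasn't established by comparison with high salt. Don't expect ATP to make up for a bad isolation.

Split three loaded batches between this and your acetate buffer, matching osmolarity, pH and timing. Look for clumps, wash, and promptly read pH in the low-salt buffer with and without 1 mM ATP. Include a 2 µM nigericin control for each, and troubleshoot if neither preparation is more acidic than its control. Keep acetate if both are equally acidic and dispersed. If it consistently raises pH or clumping, run your chase series in sucrose.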